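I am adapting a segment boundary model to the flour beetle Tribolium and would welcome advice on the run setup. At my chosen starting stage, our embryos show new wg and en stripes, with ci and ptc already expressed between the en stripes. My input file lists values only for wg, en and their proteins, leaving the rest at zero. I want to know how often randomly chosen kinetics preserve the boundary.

Your beetles already express ci and ptc, but your file omits them. Wingless can then trigger misplaced en before Ci repressor accumulates, derailing workable kinetics.

For each parameter set separately, root-find the single-cell steady state of ci, ptc and their proteins, including the repressor, with Engrailed and Hedgehog at zero. Start every cell outside the en stripes there, wg cells included. Keep your other starting values.

Successes may rise several-fold, but that expectation comes from one fly model, so run both starts on the same sets and report both fractions.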